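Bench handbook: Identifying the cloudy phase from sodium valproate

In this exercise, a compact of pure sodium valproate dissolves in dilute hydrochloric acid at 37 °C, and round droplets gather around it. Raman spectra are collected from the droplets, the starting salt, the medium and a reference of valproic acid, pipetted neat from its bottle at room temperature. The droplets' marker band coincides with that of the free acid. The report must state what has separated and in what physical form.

Most people would first match the droplets to the reference and report liquid valproic acid. That is the right approach here.

Such a match can mislead when a normally solid drug separates below its melting point. Its supercooled droplets may crystallize into an unmeasured polymorph that shares the melt's band position and keeps the round outline. Those samples need an independent test of crystalline order at several places and times. Here, however, the reference was pipetted neat. Valproic acid is a stable liquid at room temperature, and the bath is warmer still, so nothing drives the droplets to crystallize.

1. Keep the sample at 37 °C and measure it wet. This ensures that the spectrum describes the phase present in the vessel, without deposits left by evaporation.

2. Focus inside a large droplet away from the compact. Undissolved salt in the sampled volume would add its own bands.

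3. Subtract the spectrum of the medium, recorded with the same settings. Water contributes a background that can distort weak features.

4. Overlay the result on the free acid and salt references. Check the marker band, the remaining fingerprint region and the C–H stretches, because agreement across several bands establishes chemical identity more securely than one does.

5. Record the pH whenever you sample. Dissolving salt consumes acid, and a rising pH can ionize the drug and redissolve the droplets. This would explain any fading of the cloudiness.

6. Measure several droplets to make sure that the first was representative. If they agree with the reference, write: "The separated phase is liquid valproic acid, identified by its Raman spectrum." Give the temperature and pH, since the assignment applies to those conditions.

No second harmonic imaging or diffraction is needed to complete this report.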